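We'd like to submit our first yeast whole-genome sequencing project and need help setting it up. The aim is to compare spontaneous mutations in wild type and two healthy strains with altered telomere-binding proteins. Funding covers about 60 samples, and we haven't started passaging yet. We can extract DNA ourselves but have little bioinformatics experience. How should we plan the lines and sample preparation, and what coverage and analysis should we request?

I'd run a mutation accumulation experiment with 18 lines per genotype for about 1,000 generations. Sequencing those 54 endpoints and six ancestors uses your 60 samples.

1. Start with two independently made, verified isolates per genotype in one background, freeze them, and found nine lines from each. Let telomere lengths settle first. Haploids simplify analysis, while diploids are better if chromosome loss or loss of heterozygosity matters.

2. Streak to single colonies on YPD at 30°C every two days for 50 passages, at roughly 20 generations each. Pick the colony nearest a premade mark to limit selection. Count cells per colony occasionally to estimate generations for each strain.

3. Freeze every ten passages, check for petites on glycerol, and carry two spare lines per genotype.

4. Expect only about three or four substitutions per wild-type line, or 50 to 70 altogether. That should reveal a twofold rate difference but only gross changes in spectrum. For subtler effects, continue to 2,000 generations, which costs no extra sequencing. A CAN1 fluctuation test now will help you decide, though CAN1 is only about 33 kb from a telomere and may overstate the genome-wide effect.

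5. Extract DNA from an overnight culture of one final colony per line, with RNase treatment. Aim for 500 ng measured by fluorometry, and mix genotypes across batches. Check ploidy by flow cytometry, because haploid lines sometimes diploidize.

6. Request paired 150-base Illumina reads, preferably from PCR-free libraries, at 40 to 50-fold coverage (about 0.6 Gb each), or 60-fold for diploids.

7. Have the quote include alignment, joint substitution and indel calling, removal of ancestral variants, copy number and structural variants. Ask for rates per callable base per generation with confidence intervals, treating lines as replicates, plus the FASTQ, BAM and VCF files and scripts.

Also request separate rates within and beyond roughly 75 kb of a telomere. If your alleles weaken capping, a minority of cells may carry hypermutable single-stranded DNA that far inward despite healthy growth, and a genome-wide average could hide the increase. Reach may differ between alleles, so plot mutations by distance too.

Short reads map poorly in telomeres and subtelomeric repeats, so add long reads for a few lines if you expect the effect there. Send the ancestors early to test your DNA and the provider's analysis while you passage.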